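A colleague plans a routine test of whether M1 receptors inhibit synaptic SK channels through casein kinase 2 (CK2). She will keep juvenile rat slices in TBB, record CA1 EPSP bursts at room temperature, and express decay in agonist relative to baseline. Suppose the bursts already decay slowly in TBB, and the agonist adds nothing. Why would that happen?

The slow baseline is a known effect of CK2 inhibitors, which lengthen decay by about a fifth to two fifths. TBB slows it even in apamin, so SK channels cannot account for all of the change. The agonist can also lose its visible effect in TBB while continuing to halve somatic SK current, approximately.

Why the response disappears is unsettled. TBB might leave little scope for extra slowing, or it might really interrupt M1 signaling in spines.

Her normalized plot would conceal the starting difference. As labs do not all see the same thing, she should compare raw pre-agonist decay with matched vehicle, at similar membrane potentials and EPSP amplitudes. This reveals a shift without choosing between those explanations.

Measuring apamin-sensitive tail current would test CK2 dependence at the soma, but her question concerns synapses. If TBB shifts her baseline, she should suppress CK2 by another means and repeat the comparison. She should interpret a lost EPSP response only with a treatment that demonstrably leaves baseline decay alone.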